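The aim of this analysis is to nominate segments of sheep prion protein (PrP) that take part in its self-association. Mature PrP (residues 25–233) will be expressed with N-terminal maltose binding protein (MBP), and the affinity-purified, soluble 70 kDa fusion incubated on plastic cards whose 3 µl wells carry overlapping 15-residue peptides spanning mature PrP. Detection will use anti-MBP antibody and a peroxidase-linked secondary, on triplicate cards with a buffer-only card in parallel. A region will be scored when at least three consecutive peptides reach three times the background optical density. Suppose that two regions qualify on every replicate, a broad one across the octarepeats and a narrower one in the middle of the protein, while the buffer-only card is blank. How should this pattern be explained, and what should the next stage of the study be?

Peptide scanning grew up around antibodies, which are soluble, well-defined probes recognizing short linear sequences that usually occur once in a protein. I want to see how much of that carries over to PrP.

The linear requirement suits its flexible N-terminal half, although contacts needing the folded domain could be missed. Uniqueness holds less well. The octarepeats present nearly the same sequence over roughly forty residues, so one short motif will light up a long run of wells. That explains the breadth without implying a larger or stronger site, and it leaves the nomination intact.

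I also can't assume that a soluble MBP fusion is monomeric, since MBP can hold its passenger in soluble oligomers. These would amplify weak contacts through avidity. That would matter greatly for an affinity measurement, but much less for nominating self-association segments, where multivalent contacts are relevant.

Could MBP itself be binding? The blank card clears the antibodies but not the tag. To change the interpretation, MBP would have to bind reproducibly across consecutive peptides at one or both regions. It is a highly soluble, generally unreactive carrier, whereas PrP's repeats and central region are plausible self-interaction sequences. I consider the tag an unlikely explanation, and one MBP-only card can settle it.

I would therefore read the pattern as two candidate PrP-binding segments, a recurring motif in the octarepeats and a separate central site. The cards don't show which part of the probe binds either one, or whether they drive prion conversion. Next I would run that MBP card, define the essential residues with truncations and alanine substitutions, and test competition by free peptides against scrambled versions. I would then delete or mutate each segment in tag-free, size-checked PrP and measure self-association in solution, with and without EDTA because the repeats bind copper.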